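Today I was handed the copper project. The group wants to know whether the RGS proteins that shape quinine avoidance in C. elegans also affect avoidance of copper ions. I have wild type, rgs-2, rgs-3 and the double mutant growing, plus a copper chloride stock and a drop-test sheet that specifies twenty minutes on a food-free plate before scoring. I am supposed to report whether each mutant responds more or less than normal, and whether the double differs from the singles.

My first thought is that twenty minutes for everyone sounds fair. But that assumes the strains change in step once they leave food, and with quinine they do not. The singles go from seemingly defective to hypersensitive by about 30 minutes, while the double takes 45 to 60. If copper is similar, one wait could give me the wrong direction, or make a slow double look like suppression. I need at least an hour's curve for every strain.

I cannot assume that copper is similar, since the evidence covers only quinine and this gene pair. Running the curves is how I will find out.

First I need two doses. The quinine pair of 1 and 10 mM may not carry over, so I will titrate copper on wild type to find one dose that seldom triggers reversal and another that usually does. Those let me see hypersensitivity and failure, respectively. Buffer will be my third solution.

Then I will test separate worms at 10, 30, 45 and 60 minutes, spacing out transfers so I can keep up. Wild type goes into every slot, because I expect my reference to drift as well. I will put each drop ahead of a worm heading forward and count reversals within four seconds of contact. I want at least 40 worms per condition over three days, and more if I care about gaps below about 20 percentage points.

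For each dose and time, I will take mutant fraction minus wild-type fraction, plot the series, and test genotype by time. If the double is still climbing at an hour, I will add later groups before calling it insensitive. Recovery plus dilute-dose hypersensitivity would justify calcium imaging to look for excess signaling.

Only after comparing whole curves will I pick routine waits, repeat them on fresh worms, and report each phenotype with its dose and time.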